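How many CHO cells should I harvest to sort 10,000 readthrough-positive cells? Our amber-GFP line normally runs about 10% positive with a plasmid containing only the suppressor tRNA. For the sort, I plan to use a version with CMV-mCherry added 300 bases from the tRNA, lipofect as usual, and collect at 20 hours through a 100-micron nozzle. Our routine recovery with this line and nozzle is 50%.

Most people would fret over losses in the sorter, but you already have a recovery figure for these conditions.

The shakier number is the positive fraction, which you are carrying over from a gene on its own to a gene with a busy neighbour. Transcription units on one plasmid can interfere even when different polymerases read them, perhaps by changing where the DNA sits in the nucleus. If mCherry does that to your tRNA, the obvious answer of 200,000 cells will leave you far short.

In lipofected human cells, a strong Pol II cassette can drive suppressor-positive cells down severalfold, to less than 2%, in tandem or convergent arrangement. Marker frequency and the brightness of the remaining positives give little warning. For CHO this is only a suspicion, so test it before booking the sorter.

Compare the old plasmid, the new one, and the old one plus separate mCherry, matching copies and topping up with promoterless DNA. Use the mixture if it preserves the green percentage of all live cells at 20 hours. Then divide 10,000 by the product of that fraction and 0.5. Until you have those data, budget for 1% positive with the combined plasmid, which means harvesting two million cells.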